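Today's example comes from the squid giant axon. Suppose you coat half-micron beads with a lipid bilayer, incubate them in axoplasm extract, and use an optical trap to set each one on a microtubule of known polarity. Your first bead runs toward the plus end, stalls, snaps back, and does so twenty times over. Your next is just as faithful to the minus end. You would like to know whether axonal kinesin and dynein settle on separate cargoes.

Notice that all twenty stalls came from one landing. Only motors facing the microtubule could pull, so you have sampled one small patch twenty times, and you cannot trust membrane diffusion to refresh it. To sample another, raise the bead, switch off the trap briefly so it tumbles, recapture it, and return it to the same microtubule. Clear stalls in the opposite direction mean it carries both motors. Count each active landing as one trial. If both directions are equally likely, allow about six before calling a bead one-way.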